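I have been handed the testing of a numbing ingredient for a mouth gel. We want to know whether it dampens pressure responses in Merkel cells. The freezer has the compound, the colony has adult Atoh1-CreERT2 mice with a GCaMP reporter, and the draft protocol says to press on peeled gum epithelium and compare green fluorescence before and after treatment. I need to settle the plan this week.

I should request VGLUT3-Cre mice and follow single, clustered gum cells. Our Atoh1 line may label mainly non-Merkel cells, which also respond to pressure, so the compound could shrink the signal without affecting Merkel cells at all.

Before dosing anything, I will stain both lines for GFP and the Merkel marker keratin 8, then divide double-positive cells by GFP-positive cells. I need that ratio close to one for the cells I analyze. The evidence against our line is slim, so it can stay if it meets that standard.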